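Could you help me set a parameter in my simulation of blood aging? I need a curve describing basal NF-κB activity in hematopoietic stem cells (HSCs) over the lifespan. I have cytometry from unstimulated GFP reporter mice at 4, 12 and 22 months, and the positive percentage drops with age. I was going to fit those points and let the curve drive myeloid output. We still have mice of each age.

A fit to those percentages could give your age effect the wrong sign. The reporter may miss faint chronic signaling, while strongly activated old HSCs may differentiate out of your gate. For rare positives, fraction ≈ detectable activation rate / (GFP loss rate + excess exit rate), so your points cannot separate less activation from more exit.

First, anchor the curve to fresh endogenous measurements at each age. Use phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ cells, with Il6 mRNA and surface IL-6R and TLR4 in HSCs. Let activity decline only if these do.

Then decide whether the simulation needs an exit term. Check your files for an age-specific GFP shortfall in HSCs relative to multipotent progenitors. Test inducibility over eight hours with and without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Compare secondary colonies from sorted GFP+ and GFP− HSCs.

Rising endogenous activity, intact induction and a GFP+ replating disadvantage that widens with age would justify that term. Label it an assumption, since exit remains unproven without fate tracing.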